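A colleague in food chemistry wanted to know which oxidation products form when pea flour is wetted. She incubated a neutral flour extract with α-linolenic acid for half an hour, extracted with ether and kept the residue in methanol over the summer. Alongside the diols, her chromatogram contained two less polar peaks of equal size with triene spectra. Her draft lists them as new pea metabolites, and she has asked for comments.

Twin peaks like these can develop in the vial when methanol opens a leftover allylic epoxide. No trapping step is needed. The linolenate-derived 15,16-epoxytriene is apparently much more durable than leukotriene A4, with some remaining after thirty neutral minutes and an ether extraction. In methanol it slowly yields two 9-methoxy-16-hydroxy isomers, one to one.

That behavior is inferred from a single enzyme system and may not hold for peas, so she should test it before claiming new metabolites. She should repeat the incubation, avoid excess acid, dry the ether and remove it without warming. One share should be analyzed that day, one stored in methanol, and one stored in dry acetonitrile under argon at −80°C. The same-day share provides a check on acetonitrile, whose protective value has not been demonstrated.

She should also reduce, methylate, hydrogenate and silylate the old material for GC/MS. The predicted C9 ion is m/z 201 for adducts, against 259 for 9,16-diols. If the methoxy pair develops only in methanol, her draft should call it an artifact and include it with the hydrolysis diols as evidence of epoxide formation.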